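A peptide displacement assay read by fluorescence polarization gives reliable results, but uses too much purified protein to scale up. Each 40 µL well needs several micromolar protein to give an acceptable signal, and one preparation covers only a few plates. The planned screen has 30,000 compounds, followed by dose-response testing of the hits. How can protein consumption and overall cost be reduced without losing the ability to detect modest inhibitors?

The biggest saving will probably come from a tighter-binding tracer, because the protein concentration needed in FP is set mainly by the tracer's Kd. Going from a Kd of 3 µM to 100 nM cuts protein about thirtyfold. Modest inhibitors remain detectable, provided you keep tracer low and only about 50 to 70% of it bound.

Start by titrating protein against 5 to 10 nM tracer. If the Kd is much lower than the concentration you use, simply reduce the protein. If binding really is weak, compare a few peptides with different dye positions, longer native flanks or known affinity-enhancing substitutions. The tracer need not be the peptide you want to block, so if another partner binds the same site more tightly, try labeling its known binding fragment and check that it stays soluble. A shorter linker can enlarge a small window by restricting dye movement. Confirm that your original peptide, unlabeled, displaces each fully, since extra affinity can come from the dye sticking or from binding elsewhere. Also check the preparation by size exclusion, as inactive protein inflates the apparent Kd.

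At the same time, move to 10 µL in black, low-volume, nonbinding 384-well plates, with 0.01% Tween-20. That saves fourfold on its own. For a 30 kDa protein, 35,000 wells at 3 µM and 40 µL consume about 126 mg, whereas 150 nM in 10 µL takes about 1.6 mg. Allow another 30% for dead volume and follow-up. Choose the lowest protein concentration that keeps Z′ above 0.5 and still detects a known weak competitor.

Screen once at about 20 to 50 µM with constant DMSO, after a pilot of roughly 1,000 compounds. Retest hits in duplicate, use total intensity to flag fluorescence interference, and reserve dose-response curves for those that confirm. If the tracer comes from another partner, also test hits against your original peptide. The two may make different contacts, so the screen could also miss compounds that block only yours. Pool and aliquot your protein beforehand so that the whole screen uses one batch.

If no better tracer emerges, try TR-FRET, which can often detect micromolar interactions with tens of nanomolar tagged protein. AlphaScreen is another option for very weak binding, though it has more interference problems. Price their detection reagents against extra protein preparations, and keep your present FP assay for confirming hits.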